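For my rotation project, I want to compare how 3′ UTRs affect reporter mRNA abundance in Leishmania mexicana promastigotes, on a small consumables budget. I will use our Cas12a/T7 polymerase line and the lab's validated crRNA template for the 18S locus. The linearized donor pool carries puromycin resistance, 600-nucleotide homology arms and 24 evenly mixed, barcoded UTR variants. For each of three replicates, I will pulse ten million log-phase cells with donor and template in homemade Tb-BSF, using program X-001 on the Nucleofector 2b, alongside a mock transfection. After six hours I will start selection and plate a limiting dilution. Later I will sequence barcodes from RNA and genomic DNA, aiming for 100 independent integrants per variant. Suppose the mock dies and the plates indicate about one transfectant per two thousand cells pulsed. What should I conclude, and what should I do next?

One transfectant per two thousand cells gives me about 5,000 from each pulse, or roughly 210 per variant. Random sampling would move that by only about 14, so an evenly mixed pool should clear my target of 100 for all 24 variants. The dead mock tells me that selection works, and the yield gives me no reason to replace the homemade buffer or change the program.

Could the plates be overstating the number of independent events? Six hours is at most about one doubling, and freshly pulsed cells probably manage less. Even if every transfectant divided before plating, I would have around 105 founders per variant, and imperfect plating efficiency pushes the true number the other way. My frequency is already expressed per cell pulsed, so I should not discount it again for deaths during electroporation. Plating a small fraction also costs the bulk culture very little diversity.

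Resistance does not strictly prove integration, but a linear donor with 600-nucleotide arms and a validated cut makes it much the likeliest explanation. Leftover donor should fade through medium changes and the fourteen or so doublings needed to reach a hundred million cells. The 18S locus is repeated, so some cells may carry several inserts, and individual repeats may differ in activity. Dividing RNA counts by genomic counts accounts for copy number, while around two hundred founders per variant should average out position effects. Passaging is unlikely to be a bottleneck either, since transferring a million cells carries about two hundred descendants per founder.

I conclude that the transfection is probably sufficient as it stands, and I will spend nothing on optimization or extra pulses. I will expand the three selected pools separately, harvest RNA and DNA from the same cultures at matched log-phase density, and compare each barcode's RNA-to-DNA ratio across replicates. The genomic counts I already plan to collect will show whether any variant is underrepresented.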